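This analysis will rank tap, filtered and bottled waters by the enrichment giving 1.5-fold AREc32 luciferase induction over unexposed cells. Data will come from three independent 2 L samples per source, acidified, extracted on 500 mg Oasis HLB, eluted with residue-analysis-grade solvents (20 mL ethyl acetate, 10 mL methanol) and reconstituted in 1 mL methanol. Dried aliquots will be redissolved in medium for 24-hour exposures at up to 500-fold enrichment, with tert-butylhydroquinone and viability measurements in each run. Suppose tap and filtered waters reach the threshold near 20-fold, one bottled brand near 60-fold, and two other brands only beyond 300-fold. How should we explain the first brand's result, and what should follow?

Let's follow what a reporter cell actually meets. The water's contents are trapped on HLB, eluted, dried and taken up in medium, so the solvents and most volatile contaminants are gone before dosing. Over the first minutes to hours, surviving electrophiles enter the cell and modify Keap1. Nrf2 accumulates, and luciferase builds up through the day.

The cell can't tell where an electrophile came from, so could it be responding to residue from our 30 mL of solvent, or from the cartridge? Unexposed cells wouldn't reveal that. However, the two quiet brands went through the same procedure, and at equal enrichment their cells receive the same residue. Even if we blame all their activity on processing, that background needs more than 300-fold enrichment to reach threshold. At 60-fold, it supplies less than roughly a fifth of the necessary dose. Sporadic contamination would have to be several times larger and favour one brand's three independent samples, which is unlikely.

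We should also ask whether the cell is still healthy at 24 hours. Injury could distort induction or hide it in the quiet brands, but our viability measurements would show that, and tert-butylhydroquinone confirms that the cells can respond.

So we should read the first brand as containing real, extractable Nrf2-activating material, with about a third of the activity of tap water and over five times that of the other brands. Disinfection by-products from a treated municipal source or ozonation are plausible, although the assay cannot separate these from source-water constituents or packaging migrants. Next we should find out how that brand is treated, compare water before treatment, after treatment and after bottling, and analyse further lots for by-products. A procedural blank would refine the quiet brands' values, but the ranking stands, as a measure of bioactivity rather than health risk.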